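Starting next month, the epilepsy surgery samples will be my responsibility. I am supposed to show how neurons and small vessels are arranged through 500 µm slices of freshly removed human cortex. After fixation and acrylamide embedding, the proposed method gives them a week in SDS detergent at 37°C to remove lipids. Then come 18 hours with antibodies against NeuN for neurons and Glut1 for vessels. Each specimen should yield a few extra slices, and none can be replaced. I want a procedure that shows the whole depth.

First I must compare clearing times on the extra slices. In acrylamide-embedded 500 µm mouse cortex, 18-hour NeuN and Glut1 stains go less deep after three days in SDS at 37°C than after two. Both also worsen with longer clearing in similarly prepared human Alzheimer's brain. Surgical tissue may respond differently, and results vary among labs, but if the pattern carries over, a week could leave me with falsely empty centers.

I'll fix in 4% paraformaldehyde for 48 hours at 4°C and embed in 4% acrylamide without paraformaldehyde. Neighboring slices from one specimen will get one, two, three or seven days at 37°C in 200 mM SDS, 20 mM sodium borate and 20 mM sodium sulfite, pH 8.5–9. Two days is my provisional choice.

Each slice then gets a day's wash in phosphate-buffered saline with 0.2% Triton X-100, followed by an hour in that buffer at 50°C. I'll stain for 18 hours at room temperature with 5 µg/mL fluorophore-conjugated antibodies.

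I need stacks through the full thickness at identical settings, as a good surface says little about the interior. For each label, I'll subtract background and record both brightness and the depth where it declines to half maximum. A poorly bound antibody can look deceptively uniform, so depth alone won't do. Nor can good nuclear staining with DAPI vouch for antibodies.

I'll also confirm that the NeuN signal marks neurons, using cell shape and a second neuronal marker, because one NeuN antibody appears to accumulate off-target in human tissue.

If the week is no worse, it stays. If it is worse, I'll take the best shorter time that lets me image the center. If only long clearing gives enough transparency, I'll try a longer stain on a spare. A well-labeled center means I adopt that staining time, and a poor one means I cut thinner slices.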